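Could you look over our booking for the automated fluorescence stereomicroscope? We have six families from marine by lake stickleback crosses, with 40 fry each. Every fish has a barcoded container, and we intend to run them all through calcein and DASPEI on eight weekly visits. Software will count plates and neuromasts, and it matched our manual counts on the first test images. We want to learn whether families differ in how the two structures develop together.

Eight DASPEI exposures per barcode is what catches my eye. Restaining reportedly makes neuromast labelling erratic, and your software would score unlabelled organs as absent, distorting each family's timeline.

Within each family, track plates in eight fish using only weekly calcein. Each week, give four previously unstained fish calcein, followed by DASPEI a day or two later. After imaging, retire their barcodes. Compare families by plate count.

Support for this precaution is slim and differs among labs. Test it by restaining spares for eight weeks alongside stage-matched siblings stained just once.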